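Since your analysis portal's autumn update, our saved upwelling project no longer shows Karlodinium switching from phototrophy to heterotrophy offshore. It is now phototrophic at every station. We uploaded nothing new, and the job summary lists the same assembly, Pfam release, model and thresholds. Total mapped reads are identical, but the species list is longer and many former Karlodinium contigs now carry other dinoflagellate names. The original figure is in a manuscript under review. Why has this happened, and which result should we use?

Most likely the portal updated its taxonomic reference database or assignment rules. The same reads are mapped, but added dinoflagellates now claim contigs previously called Karlodinium, changing the profile that the classifier sees. That alone can create or erase a switch, so treat yours as unresolved for now.

There are two main possibilities:

1. The old bin mixed species. Heterotrophic dinoflagellates that increase offshore could have produced an apparent switch. If so, prefer the new result, though a phototrophic call does not exclude feeding in this known mixotroph.

2. The new database splits genuine Karlodinium among close relatives, leaving a depleted bin whose missing genes look unexpressed. The original could then stand, if it passes the checks below.

Export both assignment tables, and ask the portal for the database versions and the old run. Identify the reassigned contigs that drove the offshore call, then compare their matches and build trees for the most influential. Clearly better matches to heterotrophs, with abundance patterns independent of the retained Karlodinium contigs, support the first explanation, which is my bet. Near ties among Kareniaceae and a sharp loss of completeness support the second. Rerun the classifier on confidently assigned contigs, checking completeness at each station. If they cannot be resolved, report the pattern at a broader taxonomic level.

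Keep the switch as a prediction only if it survives rebinning against a second database with good Karlodinium coverage, and photosynthesis expression falls relative to digestion offshore within each bin. Otherwise, show both sets of calls side by side.

Tell your coauthors and the editor now that the figure is sensitive to taxonomic assignment and is being checked. Archive both runs, and fix the database versions for the revision.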